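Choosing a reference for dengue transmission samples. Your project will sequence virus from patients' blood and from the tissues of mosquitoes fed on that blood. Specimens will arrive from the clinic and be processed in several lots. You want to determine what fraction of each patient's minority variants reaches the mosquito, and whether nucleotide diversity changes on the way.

Any spurious call in blood will be scored as a variant that failed to transmit. Chikungunya prepared in sheep blood can produce a batch-dependent surplus of low-frequency G>U calls, raising counts and nucleotide diversity severalfold even in enzymatically fragmented libraries. That is grounds for screening dengue specimens, though it does not establish that they are affected.

Bring blood and mosquito reads from the same run to equal depth. Work out the frequencies of all twelve substitution types per sample, and view them by processing lot. Where G>U is comparably low throughout, proceed without filtering. Where it is prominent in a lot of blood samples, regard their diversity as doubtful.

Two responses are worth trying, though neither is assured. Start with a separately processed aliquot of the same draw, provided it passes the screen. If none exists, omit G>U within the affected frequency band from both blood and tissues, recognizing that real variants will be lost too. Give transmitted fractions and diversity with and without those calls, and base your conclusions on the findings the two versions share.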